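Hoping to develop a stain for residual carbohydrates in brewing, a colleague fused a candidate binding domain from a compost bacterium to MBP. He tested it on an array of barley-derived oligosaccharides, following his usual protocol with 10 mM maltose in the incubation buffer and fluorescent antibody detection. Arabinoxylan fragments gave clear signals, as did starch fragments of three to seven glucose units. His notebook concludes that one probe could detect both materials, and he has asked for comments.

**Review**

Adding 10 mM maltose is the obvious way to occupy MBP, but it can leave the tag bound to exactly these starch fragments. They grip MBP more tightly than maltose does, and dense printing probably helps them retain it. The claim of dual recognition is therefore premature.

He should substitute maltotriose, which competes about six times as strongly. Give the probe 15 minutes in binding buffer with 10 mM maltotriose, and maintain that level on the slide and in the antibody solution. Include 1 mM in two washes with 0.01% Tween-20 and in a final detergent-free wash, then spin dry.

These conditions are not extensively validated. He should confirm that MBP alone, matched for molarity and detection, binds the starch series without maltotriose and loses it with maltotriose. The arabinoxylan hits stand if all replicates remain positive while that blocked control stays dark.

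The competitor might also mask true starch binding by his domain, so he needs another tag before deciding whether the probe can serve both purposes.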